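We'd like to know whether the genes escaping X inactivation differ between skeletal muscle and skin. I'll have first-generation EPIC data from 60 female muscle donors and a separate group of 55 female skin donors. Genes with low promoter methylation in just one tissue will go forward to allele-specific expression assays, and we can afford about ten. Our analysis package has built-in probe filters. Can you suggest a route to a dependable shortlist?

The natural first move is to accept the package defaults and rank promoters by their tissue difference. That assumes the built-in polymorphic-probe list screens the X properly, and EPIC lists are uneven there. Because your tissues come from different women, a variant that lowers a probe's reading in one group could cost you an expression assay.

Export that list and look up the SNP database behind it. Attach chromosome labels from the manifest, then total the X entries. Something like 170–250 is expected when the list covers variants above 1% minor allele frequency, though nobody can yet promise that range for releases after dbSNP147. Don't be put off by a nearly blank Y row, as even recent lists have fewer than ten entries there.

A recent database and a total near that range mean the default can stay. With an old database, or an X total between zero and a few dozen, substitute Zhou 2017 and repeat the tally. Then calculate promoter means from the surviving probes and choose your ten genes from that ranking.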